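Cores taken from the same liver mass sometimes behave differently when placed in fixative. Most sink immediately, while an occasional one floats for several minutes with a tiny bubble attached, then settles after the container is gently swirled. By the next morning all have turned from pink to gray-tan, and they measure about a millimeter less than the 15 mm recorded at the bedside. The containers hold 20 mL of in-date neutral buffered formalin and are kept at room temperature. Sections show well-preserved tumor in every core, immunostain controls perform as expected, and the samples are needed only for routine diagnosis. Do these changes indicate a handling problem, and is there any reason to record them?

No, these are normal changes, and the well-preserved sections support carrying on as you are.

1. Brief floating comes from the attached air bubble, which is enough to lift such a light core until swirling dislodges it.
2. The change from pink to gray-tan is the usual effect of formalin on blood pigments and tissue proteins.
3. Losing about 1 mm from 15 mm, or roughly 7%, is consistent with ordinary tissue recoil, fixation shrinkage and the imprecision of bedside measurement.

Your 20 mL of formalin comfortably exceeds the usual 10 to 1 ratio of fixative to tissue, and room temperature is appropriate. Keep giving the pot a gentle swirl, and check after capping that no core is stuck to the lid or wall, where it could dry out.

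There is no need to log the floating, color change or slight shortening separately. The routine record of core number, length and appearance at grossing, together with collection and fixation times, is enough. Leave the bedside measurement as written, since the two lengths simply describe fresh and fixed tissue.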